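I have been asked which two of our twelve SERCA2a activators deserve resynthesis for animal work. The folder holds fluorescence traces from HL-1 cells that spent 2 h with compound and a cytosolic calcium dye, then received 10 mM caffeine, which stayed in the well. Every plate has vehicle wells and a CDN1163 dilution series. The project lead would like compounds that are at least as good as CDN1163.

My first thought is to set CDN1163 to 100% and see what beats it. But after this incubation, CDN1163 both raises the peak and slows recovery, stretching half-decay from a few seconds to most of a minute at high doses. With caffeine holding RyR2 open, recovery mostly reflects Na⁺/Ca²⁺ exchange, and other SERCA activators can leave it alone. Slow clearance inflates area and perhaps height, so that benchmark could cost us our cleanest candidates.

I will take ΔF = peak − baseline and score 100 × ΔF / mean vehicle ΔF on the same plate. For every well, I also need the time from the peak to baseline + ΔF/2. I'll flag anything beyond twice vehicle, checking that unvalidated cutoff against our replicate scatter. CDN1163 will just tell me whether the plate responded.

My shortlist will rest on maximal amplitude at unflagged doses, plus EC₅₀ where there is a plateau, followed by microsomal ATPase confirmation. Evidence for the slowing is narrow, so I'll start by opening our own CDN1163 traces.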